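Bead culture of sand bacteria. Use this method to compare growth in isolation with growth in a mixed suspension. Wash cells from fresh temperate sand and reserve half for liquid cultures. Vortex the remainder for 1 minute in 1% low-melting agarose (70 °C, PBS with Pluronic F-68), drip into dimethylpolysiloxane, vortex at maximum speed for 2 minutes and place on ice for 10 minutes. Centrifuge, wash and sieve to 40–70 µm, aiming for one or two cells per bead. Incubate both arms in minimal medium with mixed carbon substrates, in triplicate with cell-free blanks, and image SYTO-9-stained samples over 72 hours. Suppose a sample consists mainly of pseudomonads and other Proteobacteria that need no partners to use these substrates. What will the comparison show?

Bacteria that need no partners should be able to grow alone in beads, since small substrates diffuse through 40–70 µm of dilute agarose within seconds. That requires them to survive encapsulation, however, and here they spend a full minute in agarose at 70 °C before any cooling begins. This is comparable to milk pasteurisation, which uses 72 °C for 15 seconds. A small volume of cells vortexed into hot agarose reaches its temperature almost immediately. Pseudomonads and most other Proteobacteria from temperate sand have no heat-resistant spores, so their viable numbers should fall by several orders of magnitude. The half reserved for liquid culture is never heated.

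The loss could be missed at first, because SYTO-9 stains dead cells as well as live ones. The beads may look correctly loaded, and cell-free blanks will reveal nothing about survival.

To make the comparison useful, melt the agarose and cool it to about 35 °C, where a low-melting grade remains liquid, before adding cells. Check viability by plating before and after mixing, and give the liquid arm the same temperature exposure.

As written, the mixed suspension will grow over 72 hours, while nearly all occupied beads will retain only one or two non-dividing cells, with perhaps a rare colony from a spore-former. This will look like a need for partners, but the cause will be heat killing during bead preparation.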